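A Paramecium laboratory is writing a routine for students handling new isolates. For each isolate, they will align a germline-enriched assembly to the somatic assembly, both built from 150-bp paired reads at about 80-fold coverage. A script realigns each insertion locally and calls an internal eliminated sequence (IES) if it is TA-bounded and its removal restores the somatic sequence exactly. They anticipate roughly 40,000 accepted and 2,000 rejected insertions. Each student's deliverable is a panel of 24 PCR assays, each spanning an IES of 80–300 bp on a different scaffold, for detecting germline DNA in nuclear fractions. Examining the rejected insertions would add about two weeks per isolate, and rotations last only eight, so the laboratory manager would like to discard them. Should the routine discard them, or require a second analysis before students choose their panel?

What matters is whether discarding the rejects could leave students with too few targets or with misleading ones.

At assembly, short reads will break or collapse long, repetitive germline sequences, but elements of 80 to 300 bp in unique flanks should mostly assemble well at 80-fold coverage. Somatic DNA in the germline preparation may hide some IESs, but those never become insertions, so examining rejects wouldn't recover them.

At the calling step, a real IES could fail because of a nearby base error, an allelic difference or an ambiguous boundary. The rejects may also contain unusual elements that lack TA boundaries. That would matter for a complete catalogue or a study of excision, but your students only need markers. They keep about 95% of the insertions, and although Paramecium IESs are mostly short, even a cautious assumption that 5% fall in your size range leaves 2,000 candidates for 24 assays. Since IESs are spread throughout the genome, finding different scaffolds should be easy.

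An accepted IES could still be retained in some macronuclear copies, or its primers could bind a paralogue. Then, in the PCR, the shorter somatic product could outcompete the germline product. These affect how well an assay reports germline DNA, but they concern accepted loci, and two weeks with the rejects would fix none of them. Nor is there a reason to think a rescued insertion would track micronuclei through fractionation better than an accepted one.

Have the routine discard the rejected insertions and let students choose directly from the accepted set. I am confident that a second analysis would take a quarter of the rotation without materially improving the panel.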